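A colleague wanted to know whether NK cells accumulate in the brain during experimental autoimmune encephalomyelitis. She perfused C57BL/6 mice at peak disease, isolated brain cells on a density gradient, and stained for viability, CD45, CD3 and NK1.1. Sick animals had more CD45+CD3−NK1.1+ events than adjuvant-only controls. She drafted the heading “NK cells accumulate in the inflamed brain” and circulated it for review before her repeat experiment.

Most people would first repeat the stain with Fc block and an isotype control. Those address nonspecific binding, but they cannot identify the stained cell. In symptomatic SOD1-G93A spinal cord, microglia and CD45-high F4/80+ myeloid cells can be NK1.1-positive, and microglial upregulation of its gene, Klrb1c, suggests real expression. Her gate would admit such cells, so it cannot establish an increase in any innate lymphocyte.

That evidence is thin, comes from one ALS model and varies between labs. She should test whether it applies to her brains.

1. Extend the panel with CX3CR1, CD11b, F4/80, NKp46, CD49b and CD49a.
2. Divide live cells into CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidate lymphocytes.
3. Check both CD45-high gates for F4/80+ myeloid cells. Avoid discarding everything CD11b+, which would remove mature NK cells.
4. Score NK1.1 in each compartment against that compartment's background.
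5. Count nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells as NK cells. Use CD49a to distinguish type 1 innate lymphoid cells, and tally CD3+NK1.1+ presumptive NKT cells separately.
6. Multiply each compartment's total count by its NK1.1+ fraction. Divide its disease-minus-control difference by the total difference to obtain its share of the increase.
7. Backgate the original population onto CD45 versus CX3CR1, and measure Klrb1c in sorted myeloid cells.
8. Confirm with NKp46 in sections, using spleen as a positive control. Meningeal cells and NK cells that have downregulated NKp46 could be missed.

Step 2 matters most, because her heading stands only if the increase survives myeloid exclusion. Anti-NK1.1 depletion would not settle this, since it might affect the other positive cells too. For now, she should report more CD45+CD3−NK1.1+ cells and state that the gate does not distinguish NK cells from microglia, macrophages or other innate lymphoid cells.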